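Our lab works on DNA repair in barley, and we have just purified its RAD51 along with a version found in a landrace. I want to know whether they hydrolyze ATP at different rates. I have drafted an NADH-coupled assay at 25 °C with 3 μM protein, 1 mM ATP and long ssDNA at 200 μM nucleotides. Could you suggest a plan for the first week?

Spend it titrating DNA. Human RAD51 loses activity beyond its ssDNA optimum, enough to conceal a nearly twofold difference between proteins. Barley RAD51 may simply plateau, but a measurement at 200 μM cannot tell you.

Keeping everything else constant, assay both versions at 0, 3, 6, 9, 12, 18, 30 and 90 μM nucleotides, plus your planned 200. The 9 μM point supplies three nucleotides per protomer. If the curves turn downward, compare their peaks. If they level off, compare plateaus. Should one version need more DNA to reach its maximum, test its binding directly.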